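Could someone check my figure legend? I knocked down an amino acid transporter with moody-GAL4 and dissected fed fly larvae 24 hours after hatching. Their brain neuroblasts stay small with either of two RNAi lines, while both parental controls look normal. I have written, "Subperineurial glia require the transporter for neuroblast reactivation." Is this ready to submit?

**Best answer:** Your legend is too narrow. In brains this young, moody-GAL4 reaches most subperineurial glia and nearly half of neuropil glia, so either or both could be responsible. Your controls cannot distinguish them, since both knockdowns share the driver.

Those proportions rest on limited evidence, so check your stock. Cross it to UAS-histone-RFP, match your rearing conditions and age, and stain for Repo. Classify glial nuclei by position across whole hemispheres, then count the labeled ones in each class. Write "required in moody-GAL4-expressing cells" and name every substantially labeled population.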